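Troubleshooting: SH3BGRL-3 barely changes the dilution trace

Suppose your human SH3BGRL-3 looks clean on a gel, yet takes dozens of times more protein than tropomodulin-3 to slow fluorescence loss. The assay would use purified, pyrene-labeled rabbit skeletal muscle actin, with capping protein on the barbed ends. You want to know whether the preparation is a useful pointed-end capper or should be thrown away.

Weak protection is normal for this protein. On skeletal muscle actin, SH3BGRL-3 needs upward of a hundred times more protein to slow subunit loss than to inhibit growth, whereas tropomodulin-3 is about equally potent at both. Judge the preparation on growing filaments.

Incubate seeds, made with 0.8 µM filamentous actin and 8 nM capping protein, with SH3BGRL-3. Use final doses of zero, one hundredth, one tenth and all of its half-maximal depolymerization dose. Start growth with 2 µM monomers, 8% pyrene-labeled, in polymerization buffer, and compare early slopes. Run 0.2 µM tropomodulin-3 alongside, and check barbed-end capping if that also fails. Watch the low doses most closely, since micromolar SH3BGRL-3 starts new filaments.

A colleague might ask, "Does anybody actually know why it's so much better at stopping growth?"

The reason hasn't been settled. It might obstruct arriving subunits without securing those already there, or it might grip growing ends more tightly. Either way, if low doses inhibit strongly, keep the preparation, titrate both assays and report both midpoints.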